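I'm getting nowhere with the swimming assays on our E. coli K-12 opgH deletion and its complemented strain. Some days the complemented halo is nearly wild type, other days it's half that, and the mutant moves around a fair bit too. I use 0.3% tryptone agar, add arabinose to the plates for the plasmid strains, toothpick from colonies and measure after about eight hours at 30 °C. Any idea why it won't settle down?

My best bet is variation in the plates and inoculum, since both strains are wandering. In order, I'd tackle these:

1. Standardise the plates. Soft agar is very sensitive to water loss, so pour exactly 25 mL, leave them for the same time on the bench, and incubate upright and unstacked in a humid box.
2. Replace the toothpick. Grow cultures to mid-log, match their ODs and inject 2 µL into the agar.
3. Control induction. Add arabinose to the preculture and plates for every strain, and compare 0, 0.002, 0.02 and 0.2% once. An Ara-positive host consumes it, which changes both induction and chemotaxis. Keep the plasmid under selection.
4. Fix the salt concentration. The opg phenotype is strongest at low osmolarity, so compare no NaCl with your usual recipe.
5. Watch for suppressors. Mutations that dampen Rcs signalling can restore swimming in opg mutants, often as flares. Start from frozen stock each week, and never from a halo edge.

To tell these apart, put wild type and mutant, both with empty vector, and the complemented strain on the same plate, using three independent cultures. Express diameters relative to wild type. Steady ratios implicate the plates, scatter in only the complemented strain suggests induction, and a mutant that stays fast after purification suggests a suppressor. Credit the gene only with the gain over the empty-vector mutant on that plate, since arabinose alone can mask some sugar-metabolism defects. That may not apply to opgH, but your arabinose series will tell you. If complementation remains erratic, use low-copy opgGH under its native promoter.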